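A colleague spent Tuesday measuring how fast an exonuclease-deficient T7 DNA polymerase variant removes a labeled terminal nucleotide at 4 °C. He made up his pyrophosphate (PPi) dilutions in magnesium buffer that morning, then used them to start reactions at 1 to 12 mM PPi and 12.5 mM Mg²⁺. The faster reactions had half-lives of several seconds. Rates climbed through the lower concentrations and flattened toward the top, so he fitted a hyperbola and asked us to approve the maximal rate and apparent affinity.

We cannot approve the fit yet, because the plateau may reflect solubility. Only about 5 mM PPi stays dissolved with magnesium, and his solutions had ample time to precipitate.

He should repeat the whole range with PPi in the magnesium-free enzyme–DNA mixture, after confirming that it does not bind without metal. Adding Mg²⁺ with 20 µM matching unlabeled dNTP then starts the reaction. Precipitation takes roughly 30 seconds, enough for several half-lives, although he should time the clouding in his own buffer.

Each trace should fit one exponential, and the rates should fit k = kmax[PPi]/(Kd,app + [PPi]), with points reaching about twice Kd,app. He should not rescale them by calculated metal occupancy. If nucleotide release is much slower than chemistry, modestly slower chemistry hardly shows, even when PPi nearly equals total Mg²⁺.

That behavior is documented for only one enzyme and condition, and his variant could differ. Stalled late points would suggest precipitation, while falling early rates at high PPi would call for a repeat with more Mg²⁺.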